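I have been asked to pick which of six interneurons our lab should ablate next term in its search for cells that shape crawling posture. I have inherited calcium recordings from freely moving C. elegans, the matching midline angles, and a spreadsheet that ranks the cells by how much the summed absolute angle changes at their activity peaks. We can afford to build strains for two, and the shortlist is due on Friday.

That summed angle lumps undulation together with turning. They tend to move oppositely, so my best candidate could be ranked last, and signed or phase tests might miss it too.

I'll rebuild each posture from the first two wild-type principal components (eigenworms) to get undulation, and call everything left over turning. Then I'll sum absolute angles within each part and average the two amplitudes separately around each cell's peaks, using forward crawling only. Both may be flat, but I need to look before dropping a cell. Ablation can then test causation.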